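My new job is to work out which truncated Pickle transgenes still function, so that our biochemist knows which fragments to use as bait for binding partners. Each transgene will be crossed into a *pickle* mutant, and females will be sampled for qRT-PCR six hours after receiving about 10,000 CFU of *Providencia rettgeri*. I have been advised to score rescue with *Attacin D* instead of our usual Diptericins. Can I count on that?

Yes, for this infection and time, provided my controls bear it out, because labs have not all obtained the same result. In females treated this way, Pickle loss pushes *Attacin D* (*AttD*) above the infected wild-type level, while *DiptA* and *DiptB* show no extra rise. If I scored Diptericins, the mutant would already look rescued, and a dead fragment would pass as functional.

I shouldn't swap in just any antimicrobial gene, either. Pickle represses only transcription driven by Relish alone, so Toll input conceals its absence. After *P. rettgeri*, *AttD* depends solely on Imd, whereas *Defensin* draws on both pathways and reports Pirk loss but not Pickle loss. I also can't simplify the job by co-injecting heat-killed *E. coli* and *Micrococcus luteus*, because then even *AttD* depends on both pathways and misses Pickle loss.

First, I'll set up wild type, the *pickle* mutant without a transgene, the mutant with full-length Pickle, each truncation, and a *pirk* mutant as a known derepressed line. Each genotype gets an injected group and an unchallenged group, in independent replicates.

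Next, I'll measure *AttD*, *DiptA* and *DiptB* from the same cDNA, normalize to our reference gene, and set infected wild type to one.

Then I'll read the controls before any truncation. I want *AttD* above one in both the *pirk* and *pickle* mutants, since seeing Pirk loss doesn't guarantee seeing Pickle loss. Full-length Pickle should bring it back down, which will show that the excess comes from the gene and not the background. If Diptericins also pick out the mutants, I'll keep them as supporting readouts.

If no transcript separates the mutants from wild type, I'll change the dose, time or transcript before scoring anything. If the controls behave, I'll give the biochemist the fragments that return *AttD* toward one.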